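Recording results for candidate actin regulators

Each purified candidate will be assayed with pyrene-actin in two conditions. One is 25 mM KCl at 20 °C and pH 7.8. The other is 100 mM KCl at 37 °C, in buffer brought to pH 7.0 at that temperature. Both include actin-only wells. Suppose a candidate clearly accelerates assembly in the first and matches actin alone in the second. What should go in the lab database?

1. Check which settings produced the negative. Raising salt alone in a cool, pH 7.8 assay can conceal activity. Activated talin and vinculin fail under that treatment, although they strongly stimulate polymerization in 100 mM KCl at 37 °C and pH 7.0. Here the higher-salt reaction already has that temperature and pH, so the negative can be read at face value.

2. Compare maximum rates within each condition. Actin by itself polymerizes faster in the warm condition, which makes the warm actin-only wells the correct reference for that run.

3. Note the positive low-salt result. It shows that the preparation is active, so there is no reason to remake the protein.

4. Enter the salt, temperature and pH beside each result, because the conclusion applies to the conditions tested.

5. Close the entry without further assays, since the retest you would otherwise request is already included. Record that stimulation was detected only in low salt, with none detected in 100 mM KCl at 37 °C and pH 7.0.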